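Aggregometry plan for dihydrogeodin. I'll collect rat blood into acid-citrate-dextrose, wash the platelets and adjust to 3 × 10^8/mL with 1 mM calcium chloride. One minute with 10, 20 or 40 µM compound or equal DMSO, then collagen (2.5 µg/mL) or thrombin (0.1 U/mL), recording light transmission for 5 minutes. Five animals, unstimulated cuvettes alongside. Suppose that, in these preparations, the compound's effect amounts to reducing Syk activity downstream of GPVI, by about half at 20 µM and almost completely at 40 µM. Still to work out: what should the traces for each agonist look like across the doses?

Light transmission aggregometry was developed on platelet-rich plasma, chiefly human, so I first ask what it needs: intact platelets that scatter light, working receptors, calcium and fibrinogen to bridge the cells. Do washed rat platelets qualify? Calcium is restored, and both agonists release fibrinogen from alpha granules. Rat platelets have GPVI, and although their thrombin signalling runs through PAR4 rather than PAR1, 0.1 U/mL should normally aggregate them well. The method transfers.

I do wonder about damage, since without plasma protein more of a lipophilic phenol is free to enter membranes. But to explain a flat collagen trace, it would have to disable most platelets within minutes. That would also cripple the thrombin response, and lysis would raise transmission in compound-treated unstimulated cuvettes. With the effect taken to be on Syk, I have no reason to expect either, and the design would reveal it.

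Could Syk inhibition itself spill over into the thrombin traces? Syk contributes to integrin outside-in signalling, but thrombin drives activation and secretion through G proteins, so I would expect at most a slight reduction over five minutes. Collagen, by contrast, needs Syk to activate PLCγ2 and release the ADP and thromboxane that amplify its response.

So with collagen and DMSO I expect a lag, a small shape-change dip, then a rise to roughly 60–80% transmission. At 10 µM I expect little to modest inhibition, and at 20 µM a longer lag, shallower slope and lower final value. That need not be exactly half, because amplification makes the response nonlinear. At 40 µM the trace should be nearly flat, with little shape change. Thrombin should give rapid, strong aggregation close to vehicle at every dose, and unstimulated cuvettes should stay flat. That pattern would support selective inhibition of the collagen pathway, though the traces alone would not identify Syk.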